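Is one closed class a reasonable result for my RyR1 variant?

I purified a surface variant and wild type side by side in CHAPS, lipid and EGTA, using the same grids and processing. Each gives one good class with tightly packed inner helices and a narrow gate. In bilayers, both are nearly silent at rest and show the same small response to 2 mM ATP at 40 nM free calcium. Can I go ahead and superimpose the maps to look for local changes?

Yes, go ahead. Resting recordings can mislead when a mutation sensitizes the channel, because CHAPS with lipid may then push it mostly open while wild type stays shut. The warning sign is much greater activity than wild type under mild stimulation.

Your variant responds to ATP just as wild type does, so that sensitization is absent. Two closed structures are the expected outcome, and you have confirmed them at the gate with matched preparations. Refine both, align them and examine the region around the substitution as an ordinary comparison of closed states.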